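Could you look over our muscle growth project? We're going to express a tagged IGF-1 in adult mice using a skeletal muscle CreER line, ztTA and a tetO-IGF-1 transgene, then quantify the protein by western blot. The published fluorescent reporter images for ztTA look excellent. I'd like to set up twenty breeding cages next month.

Start with a few cages. A converter that performs well with a reporter can give no detectable protein from another responder, as happens in some inducible neuronal crosses. Whether yours will express needs a direct test. Blot muscle from about four induced and four uninduced triple transgenics for the tag, beside positive and nontransgenic lysates. If only the positive reacts, confirm genotypes and check stop-cassette excision by PCR. With excision but no protein, ROSA-LNL-tTA is the first replacement to try. Fill the twenty cages once expression is sufficient and requires tamoxifen.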